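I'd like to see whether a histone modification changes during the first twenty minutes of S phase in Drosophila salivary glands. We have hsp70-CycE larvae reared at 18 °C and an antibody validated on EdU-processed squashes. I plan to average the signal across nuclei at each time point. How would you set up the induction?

The usual worry is that EdU detection will spoil the staining, but your antibody is already validated for that.

I would think harder about induction strength, because you need an orderly response, and extra force can produce disorder. Some peptides illustrate this: driving them to assemble more strongly makes them worse at linking up under light, probably because they pack in the wrong geometry.

For you, the force is heat and the order is a common starting time. Overdo it, and your averages will blend nuclei at different stages, flattening a brief change until you might report none.

With hsp70-CycE, the standard 37 °C has just this drawback. Nuclei enter late and out of step, probably because their recovery from transcriptional shutdown varies. Give 30 minutes at 35 °C instead, to larvae about to pupate, when few natural S phases remain. After room-temperature recovery, dissect at 70, 80 and 90 minutes, label with EdU for 7–10 minutes, and fix at once. Entry still spans about 20 minutes, so group nuclei by their EdU patterns before averaging.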